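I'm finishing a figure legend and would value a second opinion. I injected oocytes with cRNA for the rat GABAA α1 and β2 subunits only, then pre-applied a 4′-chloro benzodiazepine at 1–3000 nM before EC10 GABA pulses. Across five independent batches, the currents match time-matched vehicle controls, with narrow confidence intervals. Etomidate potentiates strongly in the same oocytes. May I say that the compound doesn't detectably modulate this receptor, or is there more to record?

The usual reading of a flat curve is that there is no modulation, and its weakness is that two opposing effects can also add up to nothing. That concern arises when a compound, particularly one with a 4′ halogen, can potentiate through the classical benzodiazepine site while inhibiting somewhere else. In that situation you would repeat the curve in flumazenil and watch for currents below the GABA-plus-flumazenil level.

Your oocytes, however, received only α1 and β2. The classical site lies between an α and a γ subunit, so these receptors lack it. There is no potentiation from that site to conceal inhibition, and none for flumazenil to remove. You can go ahead with the ordinary interpretation.

Plot I(GABA + compound)/I(GABA), corrected against your vehicle controls, with its confidence intervals. Show etomidate alongside to demonstrate that the receptors could be modulated. In the legend, state that the compound caused no detectable modulation of rat α1β2 receptors at 1–3000 nM with EC10 GABA. Keep the claim to that subunit combination, and you need no further recordings.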